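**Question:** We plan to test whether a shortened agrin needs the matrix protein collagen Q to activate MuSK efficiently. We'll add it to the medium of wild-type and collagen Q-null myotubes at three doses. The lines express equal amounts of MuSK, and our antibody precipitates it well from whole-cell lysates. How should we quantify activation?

**Best answer:** Your antibody collects a larger population than your treatment touches. Whenever responders and bystanders share a readout, a strong effect can come out looking slight. Lipid labelling has this problem: palmitate restores one class of ether lipid in certain mutant cells but leaves another unchanged, so adding them together underplays the rescue.

Your responders are surface MuSK and your bystanders are internal MuSK. Collagen Q loss cuts the surface pool, by something like 40% on sparse evidence, without changing the total. Phospho/total will therefore understate the mutant's activation per accessible receptor. With ordinary agrin, that hides an increase. Your fragment may differ, but matching curves wouldn't establish independence from collagen Q.

Measure surface receptor in every experiment. Label parallel dishes with membrane-impermeable biotin, leaving them unstimulated because ligand can cause internalisation. Quench, lyse, pull down with streptavidin, and take MuSK over transferrin receptor as S. At each dose, take vehicle-subtracted phospho/total as R. Express both relative to wild type, and report R, S and R/S.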